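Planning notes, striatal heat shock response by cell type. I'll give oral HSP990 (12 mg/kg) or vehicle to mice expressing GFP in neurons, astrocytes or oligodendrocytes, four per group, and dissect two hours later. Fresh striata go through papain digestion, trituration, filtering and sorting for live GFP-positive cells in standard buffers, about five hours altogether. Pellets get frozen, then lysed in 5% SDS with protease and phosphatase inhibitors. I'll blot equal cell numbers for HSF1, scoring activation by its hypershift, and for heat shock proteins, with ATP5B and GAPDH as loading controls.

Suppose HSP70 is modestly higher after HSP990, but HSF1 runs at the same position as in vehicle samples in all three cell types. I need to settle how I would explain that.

The hypershift reflects reversible phosphorylation, so what matters is what HSF1 meets between the mouse and the SDS. Your buffers do more than keep the cells alive. Each wash, and then the sheath fluid, dilutes HSP990, a reversible inhibitor, allowing HSP90 to recover. Meanwhile, phosphatases remain active and newly made HSP70 helps switch HSF1 off. The shift can decay within an hour or a few hours, and you allow five, including a warm digestion. Chilling the later steps would slow this without reliably stopping it. Inhibitors added at lysis cannot restore phosphates already lost. HSP70 protein lasts much longer, so it can remain raised after HSF1 has reset.

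Papain, trituration and sorting also stress cells, and could shift HSF1 in the vehicle samples. That would likewise erase the difference, but both groups would then show a slow band. I think this less likely, because it needs to produce a drug-sized shift that persists until freezing in all three cell types. Papain carried into the lysate could also cleave HSF1, but after so much washing that is a minor concern, and would give fragments or signal loss.

The likeliest explanation is that HSF1 was activated in the animal and dephosphorylated during isolation. The modest HSP70 rise fits that, although some of it may have accumulated after dissection. Identical mobility would not show that these cells failed to activate HSF1, or that HSP70 rose independently of it.

To check, snap-freeze one striatum at two hours and process the other, blotting them together along with an unsorted aliquot taken just after digestion. A drug-dependent shift in frozen tissue that disappears with processing would confirm the loss, and frozen vehicle tissue will reveal any handling-induced shift. For activation by cell type, use tissue fixed at two hours and measure Hspa1a/b transcripts in situ alongside cell markers.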